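"These bacteria are short of iron" is the tempting reading when *hutA*, an iron-regulated gene, rises in *Vibrio cholerae* lacking efflux pumps. In rich medium, the rise actually comes from envelope stress, which controls the same gene.

"These cofactors are dispensable" is equally tempting when an introduced protein's chromosome binding looks unchanged after the gene activators CBP and p300 are degraded. Their removal can increase the protein's production, possibly hiding weaker binding. Both interventions have their own effect on the thing being measured.

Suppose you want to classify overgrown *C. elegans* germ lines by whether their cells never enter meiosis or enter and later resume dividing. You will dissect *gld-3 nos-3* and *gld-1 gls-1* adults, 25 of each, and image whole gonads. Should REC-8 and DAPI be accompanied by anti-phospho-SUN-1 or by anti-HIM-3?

This plan also pairs a wide-reaching perturbation with an indirect indicator, which can move independently of the process.

| Case | Perturbation | Indicator | Error |
|---|---|---|---|
| Bacteria | Pump loss | *hutA* | High |
| Cultured cells | Cofactor loss | Binding signal | Possibly high |
| Worms | RNA regulator loss | HIM-3 | Low |

With HIM-3, you could file both strains under "never enters". The direction is a fact about these worms, and because its cause is unknown, there is no pathway to remove or dose to adjust.

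HIM-3 is undetectable in *gld-1 gls-1* despite entry, so choose phospho-SUN-1. Look for envelope staining beyond a boundary where nucleoplasmic REC-8 drops and crescents appear. Discount isolated positive nuclei, since dividing cells can stain too. Reserve "never enters" for gonads with nucleoplasmic REC-8 throughout and no meiotic morphology or staining, as expected in *gld-3 nos-3*.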